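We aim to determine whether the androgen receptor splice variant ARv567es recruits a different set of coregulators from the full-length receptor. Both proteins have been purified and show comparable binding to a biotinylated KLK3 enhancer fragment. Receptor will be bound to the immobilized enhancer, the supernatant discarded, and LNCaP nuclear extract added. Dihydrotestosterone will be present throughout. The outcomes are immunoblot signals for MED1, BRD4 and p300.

**Stage one will establish a separate input for each receptor.** Comparable enhancer binding does not justify equal loading. Optima can lie several-fold apart, and an overloaded receptor can appear weak even below DNA capacity and after the supernatant is discarded. Evidence for this decline is sparse, so neither curve's shape will be assumed.

Seven doubling inputs ending at 4 µg, plus a no-receptor sample, will pass through the finalized pulldown. Blots will cover the benchmark SRC-2, a second known coactivator, the receptors' shared amino terminus and a receptor-independent loading control. We will adopt the least receptor that brings background-corrected SRC-2 close to its maximum, verify the second coactivator there, and add doses if either extreme performs best.

**Stage two will test the candidates.** Both receptors, at their adopted inputs, will share a gel in each of three independent experiments. Absolute recovery will accompany (candidate signal − no-receptor signal) / receptor left after the last wash.

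**Stage three will check any differences.** Because this ratio can depend on dose and is not an affinity, follow-up will use half and double inputs and chromatin immunoprecipitation.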